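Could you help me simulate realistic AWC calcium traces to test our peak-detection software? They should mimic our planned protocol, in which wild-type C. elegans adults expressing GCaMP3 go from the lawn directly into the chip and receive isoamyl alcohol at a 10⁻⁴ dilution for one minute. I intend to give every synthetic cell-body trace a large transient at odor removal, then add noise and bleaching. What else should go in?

Include traces with no transient. Adults imaged directly from food show no evident AWC rise after such a pulse, while those first kept without food respond. Laboratories disagree on this, so calibrate on your rig: in one session, record about ten fed adults and ten held for a fixed time on a food-free plate. If holding helps, add it to the protocol, choose a reliable duration by trying several, and match it across groups, counting chip time. Model your peaks on the responding animals, and use the peakless traces to test for false detections.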